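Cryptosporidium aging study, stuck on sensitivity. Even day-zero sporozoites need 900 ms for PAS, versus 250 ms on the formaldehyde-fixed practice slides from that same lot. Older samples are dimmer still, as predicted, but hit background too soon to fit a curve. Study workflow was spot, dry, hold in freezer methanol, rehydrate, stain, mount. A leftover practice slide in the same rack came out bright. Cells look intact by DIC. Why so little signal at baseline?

I suspect the methanol. Fixing and storing in freezer methanol dims amylopectin PAS fluorescence in Toxoplasma while preserving relative trends, which fits your pattern. The mechanism is unknown, and you'll need to confirm it in Cryptosporidium. Cells can still look intact by DIC. The bright practice slide largely clears the lot, reagents and microscope.

Fix in 4% paraformaldehyde in PBS for 30 minutes and store in PBS at 4 °C. Amylopectin granules are water-insoluble, so they don't need alcohol to stay put.

To confirm, split one fresh preparation three ways: formaldehyde with PBS storage, formaldehyde followed by the methanol hold, and methanol alone. Stain together and image at 250 ms. Drop the methanol unless both formaldehyde groups are equally bright after a full-length hold, since fixing first may not protect the signal. Include an amylase-digested slide and one without periodic acid, because formaldehyde can add background and you need to know the extra brightness is amylopectin.

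Compare short and long PBS storage too, since slide age could mimic your aging curve. Until then, stain each time point promptly alongside a reference slide.

Neither longer exposures nor postfixing is likely to rescue the curve, so I'd repeat the series, without pooling intensities across fixation methods. If older samples still hit background, add earlier time points or assay amylopectin enzymatically in counted oocysts.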